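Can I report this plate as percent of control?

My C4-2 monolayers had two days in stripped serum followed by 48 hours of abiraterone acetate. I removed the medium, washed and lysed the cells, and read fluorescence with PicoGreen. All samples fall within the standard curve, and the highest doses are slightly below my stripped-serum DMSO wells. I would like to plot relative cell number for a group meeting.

Best answer: Yes. This treatment can mislead when the readout is resazurin (alamarBlue), because treated cells may reduce more dye and give a higher signal without multiplying. You used PicoGreen, which binds double-stranded DNA in the lysate, so cellular reducing activity plays no part in your measurement.

Subtract the blank, divide each value by the blank-corrected mean of your stripped-serum DMSO wells, and multiply by 100. If the dip holds across independent experiments, report a slightly lower DNA-estimated cell number at those doses. No correction is needed.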